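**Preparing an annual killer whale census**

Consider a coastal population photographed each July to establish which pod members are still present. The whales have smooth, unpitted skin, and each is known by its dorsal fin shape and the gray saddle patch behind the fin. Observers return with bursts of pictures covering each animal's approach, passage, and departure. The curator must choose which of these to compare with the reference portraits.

Choose sharp, well-contrasted broadside frames showing the entire fin and saddle, taking the best left and right view of each whale. This conventional standard becomes too restrictive where identity depends on indentations, such as healed cookiecutter wounds, whose relief may be clearer as an animal approaches or departs. The skin of these whales has no such pits. Their identifying features are a contour and a pigment pattern, and both are least distorted from directly abeam. The curator can therefore apply the usual angle cutoff and leave strongly oblique frames out of the comparison.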